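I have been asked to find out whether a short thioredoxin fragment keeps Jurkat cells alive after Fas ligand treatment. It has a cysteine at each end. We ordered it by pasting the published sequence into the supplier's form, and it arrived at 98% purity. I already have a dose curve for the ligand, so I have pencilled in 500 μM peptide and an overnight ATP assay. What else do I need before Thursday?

Peptides with terminal cysteines can protect cells when acetylated and amidated, yet severely damage them with free ends, which suppliers provide by default. I will compare our certificate with the published methods. If it shows H- and -OH, I should expect toxicity instead of rescue at 500 μM, whatever the purity, and reorder with Ac- and -NH2. Evidence for this toxicity is thin, so I will titrate the peptide alone from 10 to 600 μM and test protection only where viability stays at roughly 90% of untreated cells or better.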